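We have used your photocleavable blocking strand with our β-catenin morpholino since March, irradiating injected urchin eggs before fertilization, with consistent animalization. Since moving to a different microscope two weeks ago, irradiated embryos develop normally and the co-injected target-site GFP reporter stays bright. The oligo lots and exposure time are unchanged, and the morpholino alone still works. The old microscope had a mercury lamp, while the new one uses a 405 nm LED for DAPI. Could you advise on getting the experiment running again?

The 405 nm LED is almost certainly the problem. The usual nitrobenzyl photocleavable linkers cleave well around 365 nm, a strong mercury line, but absorb very little at 405 nm. The blocking strand therefore stays intact and keeps the morpholino inactive, which explains the bright reporter.

1. Go back to 365 nm, using the old microscope or a standalone LED. If you fit a new source to the microscope, check that the filters and objective transmit it. Longer 405 nm exposures are a poor substitute.
2. Recalibrate the dose. Try a quarter, half, one and two times your old exposure, with eggs in a single layer in shallow seawater, lid off, at their normal culture temperature.
3. Include unirradiated injected eggs, irradiated uninjected eggs and morpholino alone. Choose the shortest exposure that suppresses GFP and animalizes embryos while leaving fertilization and development normal in the UV controls.

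The quickest confirmation is to irradiate a small drop of the duplex at 365 nm before adding the reporter and injecting it. If knockdown returns, the reagents are fine. If it fails even with the old lamp, anneal fresh aliquots and check the strand ratio.

Once it works, record the irradiance at the sample so that you can transfer the dose to any future 365 nm setup.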